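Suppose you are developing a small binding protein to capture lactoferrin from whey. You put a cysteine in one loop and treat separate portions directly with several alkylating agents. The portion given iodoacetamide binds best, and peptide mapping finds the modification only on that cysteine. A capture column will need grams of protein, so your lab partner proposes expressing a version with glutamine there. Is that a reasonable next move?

Yes, it is. Ask yourselves what happened to the alpha carbon. Had you built this side chain by way of dehydroalanine, you would have erased that stereocenter and got back both D and L forms. You would then have to regard the gain as belonging to the chemical product until shown otherwise. But iodoacetamide simply caps the sulfur. The residue was L when it left the ribosome, and it is L now. So make the glutamine variant, measure its binding as you would for any mutant, and grow the large culture if it performs.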